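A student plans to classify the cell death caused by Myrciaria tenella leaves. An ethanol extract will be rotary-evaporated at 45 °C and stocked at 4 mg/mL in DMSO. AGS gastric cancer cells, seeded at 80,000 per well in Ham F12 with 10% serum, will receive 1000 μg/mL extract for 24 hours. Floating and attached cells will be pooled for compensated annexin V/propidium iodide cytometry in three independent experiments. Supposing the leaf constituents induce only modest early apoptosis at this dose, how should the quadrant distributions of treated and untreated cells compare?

If this experiment gave a convincing but wrong answer, with healthy untreated cells, clean compensation and three agreeing runs, the cause would have to be something that only the treated wells receive. One candidate is fluorescence from leaf pigments, since chlorophyll can spill into red detection channels. Washing should reduce this, and unstained, extract-treated cells would reveal what remains, so it is probably a secondary concern.

The other candidate is the solvent. Reaching 1000 μg/mL from a 4 mg/mL stock is only a fourfold dilution, so the treated wells will contain 25% DMSO. Cultured cells generally tolerate roughly 0.1–0.5% for a day, and a few percent is often toxic. At 25%, about 3.5 M, membrane damage and osmotic stress should kill nearly all the cells whatever the leaves contain. The untreated wells receive no DMSO, so they cannot expose this, and pooling floating cells will faithfully collect the casualties.

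The modest rise in annexin V-positive, PI-negative cells will therefore be swamped. Expect untreated cells to be mostly double negative and treated cells to be overwhelmingly PI-positive, mainly double positive, with much debris and few viable cells. That could easily be misread as extract-induced late apoptosis or necrosis. Before starting, have the student prepare a stock at about 200 mg/mL, giving 0.5% DMSO at this dose, and compare against a matched vehicle control. If the extract will not dissolve at that concentration, or precipitates in the medium, lower the dose. Only then should modest early apoptosis appear as a small shift into the annexin-only quadrant, with most cells remaining viable.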